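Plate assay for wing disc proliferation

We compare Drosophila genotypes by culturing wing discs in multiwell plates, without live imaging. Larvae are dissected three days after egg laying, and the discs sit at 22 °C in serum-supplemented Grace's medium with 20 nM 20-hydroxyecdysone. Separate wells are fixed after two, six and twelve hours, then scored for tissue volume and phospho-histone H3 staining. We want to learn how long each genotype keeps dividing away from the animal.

Most people would reach for insulin or another hormone if the late wells showed few mitoses. That overlooks extracellular adenosine, which can suppress fly cell division and is normally cleared by larval deaminases.

1. Prepare medium containing 8.3 ng/ml adenosine deaminase by adding 41.5 µl of a fresh 10 µg/ml dilution to 50 ml. The standard recipe mainly suits older discs and may understate how long young ones can divide.
2. Split siblings of each genotype between enzyme and vehicle at dissection, so that treatment covers the whole incubation.
3. Match disc numbers and liquid volumes between wells, because both affect how released substances accumulate. Leave out methoprene, which was reportedly unhelpful.
4. Compare late mitoses and volumes, since an intact appearance is no guarantee of growth. If the enzyme extends growth, the earlier stop depended on culture conditions.
5. Note the specific activity and serum lot, and titrate when necessary. The benefit is known only qualitatively.
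6. If there is no improvement, investigate oxygen supply and insulin signalling next, as either could also limit growth.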